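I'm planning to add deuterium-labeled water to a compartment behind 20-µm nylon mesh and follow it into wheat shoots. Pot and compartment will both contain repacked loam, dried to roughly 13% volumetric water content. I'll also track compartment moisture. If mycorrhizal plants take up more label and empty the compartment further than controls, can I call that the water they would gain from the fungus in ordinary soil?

Not from that comparison alone. Mesh hinders water movement in drying loam even with soil packed against it on both sides. The label shows where water came from, but your fungus could simply be restoring a supply that uninterrupted soil would provide.

Prepare replicate fungus-free cores with and without mesh halfway up, placing tensiometers 1.25 cm above and below that height. Dry them at similar evaporation rates through your moisture range, and look for a larger potential difference with mesh. Anything past tensiometer failure, about −80 to −150 kPa, is extrapolation. Use your retention curve to turn the lower readings into expected compartment water contents, with and without mesh, at each treatment's pot moisture. Controls should agree with the mesh version.

Why would a porous fabric hold water back? Most likely the loam shrinks away from it while drying, leaving a partial air gap that hyphae can span.

If the cores behave alike, skip the correction over that range. If you find a barrier, give depletion against both baselines and describe the extra deuterium uptake as specific to your divided pots.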